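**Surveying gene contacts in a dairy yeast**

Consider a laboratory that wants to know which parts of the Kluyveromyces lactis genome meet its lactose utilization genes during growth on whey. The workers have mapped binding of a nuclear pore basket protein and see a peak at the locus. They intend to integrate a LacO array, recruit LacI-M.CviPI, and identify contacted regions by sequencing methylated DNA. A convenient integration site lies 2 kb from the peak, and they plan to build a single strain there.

One strain at that position would leave a sparse map uninterpretable. In Saccharomyces cerevisiae, arrays within about 3 kb of a pore attachment recover several-fold to over tenfold fewer remote contacts than arrays 6–9 kb away, despite comparable local labeling. Extra chromatin between anchor and array probably acts as a longer leash, allowing the enzyme to leave stable marks on more partners.

These distances are untested in other organisms, so the laboratory should treat them as a starting point and check them as follows.

1. Build one strain at 2 kb and at least one at 7–9 kb, measuring to the nearest pore peak on either side. A second distal site helps separate spacing from local context.
2. Give each 256 repeats and roughly two hours of weak induction, tuned against a control lacking the array.
3. Identify nucleosome-depleted regions enriched over that control, with log2 fold change above 0.7 and adjusted P below 0.05.
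4. Plot the number beyond 30 kb or on other chromosomes against anchor distance.

If remote contacts rise with distance while local ones hold steady, the distal strains should supply the survey.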